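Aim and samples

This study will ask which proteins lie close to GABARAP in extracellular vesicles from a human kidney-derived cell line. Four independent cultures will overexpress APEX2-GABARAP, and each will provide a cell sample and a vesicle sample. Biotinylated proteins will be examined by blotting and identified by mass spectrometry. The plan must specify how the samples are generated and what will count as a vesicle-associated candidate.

We will collect the medium before adding any labelling reagent, pellet its vesicles, and label the intact pellet separately from the cells. In HEK293 cells overexpressing this fusion, biotin-phenol and H2O2 added on the dish label the cells but leave vesicles without detectable biotinylation, despite the fusion being present in the preparation. Direct labelling of the pellet gives visible signal. We will work on the same basis for our cultures, and will not accept a labelled lysate as evidence of labelled vesicles.

1. Transfected cells will be cultured for 48 h in medium containing exosome-depleted serum, and the medium will be harvested untreated.
2. It will be cleared at 300 × g for 10 min, followed by 2,000 × g for 20 min.
3. The supernatant will be concentrated tenfold in a centrifugal concentrator at 2,500 × g and 12 °C. Each replicate will be divided into matched portions and pelleted with a polymer reagent according to the manufacturer's instructions.
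4. One pellet will receive biotin-phenol and H2O2 at standard live-cell doses and times, and will be quenched without being disturbed. A matched pellet will receive no peroxide and serve as the unlabelled control. Cells will be labelled in their own reaction.
5. Samples will be lysed in RIPA buffer, and equal loads will be blotted with streptavidin-HRP, where we expect extra signal in the labelled pellet. We will also probe for the fusion, for Alix and CD81 as vesicle markers, and for calnexin as a sign of cellular contamination.
6. Proteins will be captured on streptavidin beads, and eluate will be compared with flow-through by mass spectrometry. The unlabelled pellet will undergo the same pulldown, since streptavidin also binds naturally biotinylated proteins.

Because polymer also precipitates non-vesicular material, capture will not be taken as proof of labelling inside a vesicle. We will list a protein as a candidate GABARAP neighbour in the vesicle preparation when it is enriched in the labelled pellet's eluate over both its flow-through and the unlabelled eluate.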